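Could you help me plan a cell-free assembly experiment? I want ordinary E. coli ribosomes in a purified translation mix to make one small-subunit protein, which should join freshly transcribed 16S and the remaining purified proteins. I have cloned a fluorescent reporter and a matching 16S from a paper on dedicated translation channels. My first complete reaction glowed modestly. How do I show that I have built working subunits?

First find out how much of that glow your ordinary ribosomes produce. A published orthogonal Shine–Dalgarno (SD) site may be silent or give about a tenth of normal expression. Labs disagree, for untested reasons, so check in your own mix. Subunits built from unmodified parts are relatively weak, and that much leak could swamp them.

1. Run your reporter and a normal-SD reporter with native subunits and, separately, engineered subunits. Include a blank without 16S.

2. Calculate leak as native output from your reporter divided by native output from the normal one. Calculate discrimination as engineered output divided by native output, both from your reporter. If leak is at background and discrimination is high, keep your constructs.

3. Otherwise, one option is to give the reporter the pyrimidine-rich complement of the standard strong SD and replace the 16S anti-SD with its own complement. Verify antiparallel pairing and unchanged distance to the start codon. This can bring leak down to assay background, roughly 2%. Repeat the measurements, since some cytosine-rich sites translate well. These subunits will also read other messages, which is acceptable: you need only native ribosomes to ignore the reporter.

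4. Leave a normal SD on the ribosomal protein gene. Start with 0.03 µM native 30S, 0.3 µM 50S and 0.5 µM of each supplied protein. Include purified bS1, on which the complemented pair depends strongly. Use templates at 20 nM for 16S, 2 nM for the reporter and 4 nM for the protein.

5. If that protein is uS7, uS8 or uS15, give it a two-hour head start on rRNA transcription.

6. Follow fluorescence for four hours at 37 °C. Leaving out the 16S template must give background. Also try leaving out the protein template, remembering that some proteins are dispensable and extra templates compete for resources.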